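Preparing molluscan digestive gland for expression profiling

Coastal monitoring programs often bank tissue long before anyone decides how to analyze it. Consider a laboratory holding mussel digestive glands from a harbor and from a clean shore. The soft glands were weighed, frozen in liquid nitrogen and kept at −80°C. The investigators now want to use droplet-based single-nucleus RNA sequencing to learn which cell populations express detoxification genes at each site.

The most consequential choice is whether to use detergent. Standard practice is to mince for five to ten minutes in salt-Tris buffer with about 0.03% Tween-20. In frozen shrimp hepatopancreas, however, thawing in buffer is enough to liberate the nuclei, and Tween can then degrade them beyond use. RNase and protease inhibitors should not be expected to prevent this. A similarly fragile gland deserves a detergent-free pilot, performed as follows.

Make a stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. The mincing buffer consists of 2 mL of stock, 20 µL of 2% BSA and 1.86 mL of nuclease-free water. The wash consists of equal volumes of stock and water, with RNase inhibitor at 40 U/mL.

Transfer 10–50 mg of gland from dry ice directly into 1 mL of mincing buffer on ice. Cut it finely with spring scissors for one minute. Pipette for 30 seconds using a P1000, and for another 30 using a P200. Allow no additional time for lysis.

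Run the suspension through a 40 µm strainer and then a 20 µm strainer to catch material that would obstruct the instrument. Rinse the well and both strainers with 1 mL of mincing buffer, and add 3 mL of wash. Centrifuge for five minutes at 500 g and 4°C. Take up the pellet in 20 µL of wash per milligram of starting tissue, which is 800 µL for 40 mg.

Finally, examine a stained aliquot. Good nuclei lie free, with unbroken contours and little surrounding debris. Blebbing calls for gentler handling, while swelling calls for comparing these salts with full-strength stock. Scarce nuclei may have been destroyed, so work the tissue harder only when some are visibly held in cells or fragments.

The evidence from shrimp is qualitative, and the settings are not proven optima. Mussel may differ, so prepare spare gland with and without Tween before deciding. Fresh or tougher tissue may still require it.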